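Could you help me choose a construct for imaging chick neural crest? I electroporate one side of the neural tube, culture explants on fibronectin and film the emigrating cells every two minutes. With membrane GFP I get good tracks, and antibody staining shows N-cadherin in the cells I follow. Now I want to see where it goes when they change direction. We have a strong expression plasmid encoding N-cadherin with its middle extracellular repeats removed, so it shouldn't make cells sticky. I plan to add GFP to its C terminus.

Your movies will show added protein in cells that still depend on their own N-cadherin. Your construct retains the cytoplasmic tail, so it resembles a dominant negative and could halt migration, probably by competing for catenins.

Delete extracellular repeats EC2–EC4 and put GFP in place of the tail. Retain the signal peptide, prodomain, EC1, EC5 and transmembrane segment with its adjoining charged residues. This protein can follow full-length cadherin by associating sideways with it.

Support comes from one zebrafish cell type, so verify colocalization with full-length cadherin and normal migration in your brightest cells.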